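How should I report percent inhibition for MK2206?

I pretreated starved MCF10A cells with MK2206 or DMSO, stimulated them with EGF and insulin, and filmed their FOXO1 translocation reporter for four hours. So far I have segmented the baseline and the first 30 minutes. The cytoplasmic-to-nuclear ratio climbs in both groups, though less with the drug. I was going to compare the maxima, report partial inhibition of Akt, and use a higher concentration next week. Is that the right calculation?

Comparing maxima could make a fully effective dose look weak. In starved MCF10A cells, EGF plus insulin causes some reporter export even when Akt is blocked, probably through other kinases. That component lasts roughly an hour, so everything you have segmented falls within it.

Process the remaining frames before changing the dose. If the drug works, treated cells should come back down and stay there while DMSO cells remain high. For each cell, subtract the baseline median from the median ratio over 90-240 minutes. Call the group median of these changes D, and calculate

percent suppression of the reporter response = 100 × (1 − D_drug / D_DMSO).

Next week, add unstimulated wells and separate wells with a different Akt inhibitor, such as ipatasertib. Accept the window if the response under both drugs stays close to zero throughout it, with scores near or below those of unstimulated cells. This check matters because the timing may differ with your construct. To confirm inhibition at 30 minutes itself, measure PRAS40 phosphorylation.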